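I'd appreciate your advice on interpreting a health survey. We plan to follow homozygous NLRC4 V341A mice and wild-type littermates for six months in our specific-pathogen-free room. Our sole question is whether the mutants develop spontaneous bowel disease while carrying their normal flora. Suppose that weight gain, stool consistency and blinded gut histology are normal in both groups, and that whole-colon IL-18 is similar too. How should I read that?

Take the health findings at face value. Similar colon IL-18 would be inconclusive if you were asking whether this allele can increase intestinal IL-18 maturation, because an excess can emerge germ-free, when wild-type levels fall close to nothing. Your question concerns disease in normally colonized animals, and colonized littermates are exactly the right comparison for that.

Keep your design, and describe the cytokine result as no detectable difference under this housing. Conclude that the mutants showed no spontaneous bowel disease through six months in your colony.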